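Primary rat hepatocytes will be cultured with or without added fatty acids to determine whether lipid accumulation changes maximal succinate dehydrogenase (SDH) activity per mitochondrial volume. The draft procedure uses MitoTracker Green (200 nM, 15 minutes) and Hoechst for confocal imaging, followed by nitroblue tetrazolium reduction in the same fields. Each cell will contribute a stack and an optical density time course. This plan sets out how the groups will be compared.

Test whether labelling changes SDH activity before committing to the dye, and use matrix-targeted GFP if testing is impractical. MitoTracker Green loading can reduce maximal activity in cultured cells, even after extensive washes and with an artificial electron carrier present. Whether rat hepatocytes respond this way is not established.

Across a few independent preparations, compare identically imaged sister wells given no label, the full staining procedure without MitoTracker, or the full procedure with it. Retain the dye if neither procedure reduces activity. If the mock procedure also reduces it, alter the loading and repeat. If the loss occurs only with MitoTracker, try GFP first and confirm that rates match those of untransduced hepatocytes.

Apply the chosen label to both groups. GFP can report higher volume densities than MitoTracker Red, so mixed labels could imitate a lipid effect.

Calculate rates in M/min by dividing the linear optical density change per minute at 570 nm by (26,478 M⁻¹ cm⁻¹ × fixed optical slice thickness in centimetres). Divide each rate by that cell's mitochondrial volume fraction, and compare treatments within preparations.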